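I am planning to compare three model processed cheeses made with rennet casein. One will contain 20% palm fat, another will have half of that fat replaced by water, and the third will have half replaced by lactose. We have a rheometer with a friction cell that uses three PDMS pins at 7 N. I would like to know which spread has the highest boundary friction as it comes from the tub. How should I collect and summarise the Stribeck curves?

Base the comparison on the first sweep of each fresh portion. All three of your recipes give a lower, narrower boundary peak on the second and third sweeps, and the size of that change depends on formulation. Dropping the opening sweep as running-in, or averaging everything, would mix the differences between your spreads with differences in their response to rubbing.

For each spread, load several fresh 1 g aliquots in turn, cleaning the surfaces between them, and record three sweeps on each. At every speed, average the first sweeps across aliquots. Do the same separately for the second sweeps and for the third. Keep any first-sweep dip at 0.3–0.5 mm/s, as it is normal for these recipes.

Check the pins at the outset. After three sweeps, clean them and run fresh spread on the same set. If the high first peak fails to return, condition the pins and retest. If it returns, rank the spreads by their mean first-sweep peaks, with the scatter between aliquots, and present the later curves separately as sheared material.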